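How dead is a "dead" enzyme? In yeast, an enzyme that inhibits growth can seem harmless once its active site is mutated. Yet make the cells produce a great deal of the mutant, and growth stops again, probably because each molecule still works a little. An impairment that passes for complete under mild conditions may fail under stronger ones.

**Exercise.**

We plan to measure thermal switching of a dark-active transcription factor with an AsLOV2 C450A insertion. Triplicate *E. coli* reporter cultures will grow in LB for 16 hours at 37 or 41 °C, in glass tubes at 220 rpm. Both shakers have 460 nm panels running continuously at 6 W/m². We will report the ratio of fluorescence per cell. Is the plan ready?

**Solution.** The plan trusts a point mutation to hold against a sustained stimulus, and whatever responsiveness remains can add up. C450A corresponds to the damaged active site, and hours of illumination to overproduction. Light will suppress the 37 °C cultures, which ought to be active. With both sets off, the ratio shrinks and a good thermal switch looks useless.

Although C450A tolerates brief room light, 16 hours at this modest intensity turns the hybrid off, even in shaken cultures. Unlike the yeast, which must make some enzyme, these cultures can do without the stimulus entirely. Wrap the tubes in foil throughout growth, include insert-free and factor-free strains at both temperatures, and divide the 37 °C dark value by the 41 °C dark value.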